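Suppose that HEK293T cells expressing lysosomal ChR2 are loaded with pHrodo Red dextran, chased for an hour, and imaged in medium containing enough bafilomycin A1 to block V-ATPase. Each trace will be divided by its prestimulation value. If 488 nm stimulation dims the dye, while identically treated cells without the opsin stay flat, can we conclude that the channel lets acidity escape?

Reasoning from a channel's permeability to a compartment's pH can fail when a pump occupies the same membrane. In untreated HEK293T cells, ChR2 acidifies lysosomes, perhaps because departing cations lower the voltage that restrains V-ATPase. Any such compensation requires a pump that can respond.

These cells are in bafilomycin, so theirs cannot. This is the very condition in which ChR2 behaves as its proton permeability suggests and alkalinises the lumen.

The straightforward reading is therefore correct. Since pHrodo brightens in acid, dimming means that pH has risen, and the flat control excludes bleaching as the explanation. Plot the background-subtracted traces as planned, and report that opening ChR2 reduces the remaining acidity of lysosomes whose V-ATPase is blocked.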